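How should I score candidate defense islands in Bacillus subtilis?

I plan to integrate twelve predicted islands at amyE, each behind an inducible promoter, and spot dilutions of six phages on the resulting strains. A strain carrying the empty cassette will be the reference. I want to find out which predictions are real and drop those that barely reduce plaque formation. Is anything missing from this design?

Add a small comparison with liquid infections before you drop anything. In E. coli, the defense protein BstA, induced from the chromosome, frequently looks stronger when phage multiplication is measured in liquid than it does in spot tests. Your Bacillus islands may or may not behave that way, and three pairs make a practical check.

From your first plates, choose one island-phage pair with no inhibition, one with slight inhibition and one with strong inhibition. Confirm that induction alone does not slow growth. Grow three independent cultures per pair, with empty-cassette controls, and divide each between counted plaque assays and a low-dose liquid infection. Titer the liquid at 2 and 4 hours on a susceptible, island-free host. Change the dose or timing if control phage hardly increases or has already leveled off.

For plates, divide the control titer by the titer on the island strain. For liquid, calculate final over input titer, then divide the control's value by the island strain's.

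If any pair is clearly better protected in liquid, use both assays for all twelve islands. Otherwise, carry on with plates and retest only the important weak or negative candidates in liquid.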